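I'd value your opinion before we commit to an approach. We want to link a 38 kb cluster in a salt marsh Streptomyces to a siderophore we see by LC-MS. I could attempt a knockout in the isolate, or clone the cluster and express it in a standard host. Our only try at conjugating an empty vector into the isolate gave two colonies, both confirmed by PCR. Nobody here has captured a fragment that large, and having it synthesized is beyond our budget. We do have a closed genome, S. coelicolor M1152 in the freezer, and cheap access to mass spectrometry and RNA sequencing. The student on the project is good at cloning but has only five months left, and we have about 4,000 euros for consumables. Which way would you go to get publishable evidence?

I would do the knockout. Your two confirmed colonies show that DNA gets in, and improving that is a safer five-month project than a first 38 kb capture that might not express. Deletion, complementation and LC-MS make a publishable case.

1. In month one, improve conjugation. Compare casein starch agar with soy flour mannitol, since the medium can make or break transfer in some isolates. Try S17-1 alongside ET12567/pUZ8002, as it can give many more colonies if your isolate accepts methylated DNA. Then vary magnesium chloride (10 to 60 mM), heat shock and donor ratio. Restreak even late, shiny, nonsporulating colonies, which may be real exconjugants. Meanwhile, run triplicate RNA-seq and LC-MS in low-iron medium with and without 50 to 100 µM iron. Cluster expression and product should fall together when iron is added.
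2. At the same time, build an in-frame deletion of a core synthetase gene with 2 kb flanks, plus the complementation construct. Use a temperature-sensitive vector such as pKC1139, because one exconjugant can suffice, whereas a suicide vector needs much better transfer. Check early that the isolate tolerates 37 °C.
3. In months two and three, mate 20 to 30 plates, select single crossovers at 37 to 39 °C, then passage without antibiotic. Screen sensitive colonies by PCR and keep two or three independent mutants.
4. In month four, complement from an integrating vector and compare wild type, mutant, complemented strain and empty-vector control by LC-MS. That leaves a month for delays and writing.

Allow roughly 1,500 euros for cloning and media, 1,000 for RNA-seq and mutant sequencing, and 500 for LC-MS, keeping the rest in reserve.

If the vector will not replicate or cure, use CRISPRi from an integrating vector, which also needs only a few exconjugants. If you have no exconjugants by week six, seek a collaborator for TAR capture and expression in M1152, remembering that it makes its own desferrioxamines and coelichelin.

Grow production cultures in plastic or acid-washed glass, since trace iron suppresses production. Score mutants by LC-MS, because a second siderophore could keep a CAS assay positive.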